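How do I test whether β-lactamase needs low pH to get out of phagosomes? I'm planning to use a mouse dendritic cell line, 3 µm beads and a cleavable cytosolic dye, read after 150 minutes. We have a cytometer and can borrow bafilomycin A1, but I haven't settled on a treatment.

Best answer: Your conclusion will be only as good as your "no acid" sample. Disabling something seldom guarantees zero, and whatever gets through can make it seem unnecessary. People studying mycobacteria meet this when a protein with a broken secretion motif disappears from the medium but still turns up in surface extracts, for reasons unknown.

For you, the risk is a shallow pH drop that still releases enzyme. At 0.5 µM, bafilomycin can leave such a drop, and escape can continue even though ammonium chloride shuts it down. Other groups get varying results, so find out what your line does.

Run vehicle, bafilomycin and ammonium chloride side by side, with matching pHrodo beads sampled throughout. Estimate the residual response as (drug − start)/(vehicle − start), which is a signal ratio and not a pH. Use the lowest base concentration that brings it to zero, keep it in throughout, and confirm that your dye still works. You can claim pH independence if escape survives both drugs with neutralisation verified. If only the base blocks it, mild acidity may matter.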